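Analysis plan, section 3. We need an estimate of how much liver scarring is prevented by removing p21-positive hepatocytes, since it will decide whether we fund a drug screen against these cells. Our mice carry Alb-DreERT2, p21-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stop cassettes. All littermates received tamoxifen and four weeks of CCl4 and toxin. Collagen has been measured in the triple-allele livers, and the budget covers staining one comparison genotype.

We will stain Alb-DreERT2; DTR littermates lacking p21-CreERT2. Dre leaves hepatocytes throughout the liver behind one stop, so slight read-through could let repeated toxin cause scarring. Controls without Dre would escape that damage, understating the benefit and possibly cancelling a worthwhile screen.

Benefit will be calculated as mean control collagen area minus mean triple-allele collagen area, overall and by zone. We will report the p21 knock-in as unmatched. Because evidence for leak is limited, we will check this control genotype without CCl4, with and without toxin, before committing funds.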